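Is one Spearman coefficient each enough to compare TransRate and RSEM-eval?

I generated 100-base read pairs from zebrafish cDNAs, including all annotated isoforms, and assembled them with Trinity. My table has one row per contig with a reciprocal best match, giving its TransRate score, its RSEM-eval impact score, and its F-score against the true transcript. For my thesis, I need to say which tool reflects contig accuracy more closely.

Not quite, because that coefficient blends two behaviours: how a tool treats redundant contigs and how it grades everything else. Imagine a perfectly assembled short isoform contained in a longer contig. The longer one may take all their shared reads, leaving the short one with a high F and a terrible score. A pile of such rows can hurt one tool much more than the other, even reversing their order.

Look for that pile on score-versus-F plots. Flag TransRate's minimum value and, as a starting rule, impact scores at or below zero. Inspect assigned read counts and containment to distinguish redundancy from real assembly errors.

Then give your thesis table two lines, one for all matched contigs and one for those flagged by neither tool. Each needs the contig count, both Spearman coefficients with average ranks for ties, and their difference with a paired bootstrap interval. Put the flagging rules and counts in the caption.

The second line cannot stand alone, as it selects on the scores. If the lines disagree, conclude that the ranking hinges on bottom-scored contigs.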